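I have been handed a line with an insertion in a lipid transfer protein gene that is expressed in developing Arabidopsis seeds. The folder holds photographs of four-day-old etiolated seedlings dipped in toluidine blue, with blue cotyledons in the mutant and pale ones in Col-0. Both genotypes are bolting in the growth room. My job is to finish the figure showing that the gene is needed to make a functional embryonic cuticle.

These photographs cannot date the defect, since leaky seedlings can come from embryos that stain like wild type. I need the embryos themselves. I'll tag opening flowers and dissect both genotypes when the embryos fill the seed but haven't dried. Going early would hide a difference, because Col-0 only begins excluding dye around mid torpedo, well after its cuticle looks continuous. Uninjured embryos get one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then five tap-water rinses. I'll claim an embryonic defect only if the mutant stains more while Col-0 stays mostly pale.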